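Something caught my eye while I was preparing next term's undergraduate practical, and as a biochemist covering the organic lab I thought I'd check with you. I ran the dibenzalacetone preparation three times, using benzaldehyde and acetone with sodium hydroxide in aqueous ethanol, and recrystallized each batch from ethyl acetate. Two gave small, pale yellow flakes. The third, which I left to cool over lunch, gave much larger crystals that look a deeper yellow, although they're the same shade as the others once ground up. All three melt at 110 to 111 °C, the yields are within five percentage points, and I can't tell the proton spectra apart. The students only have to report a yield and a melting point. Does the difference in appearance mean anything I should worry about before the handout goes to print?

No, there's nothing to worry about, and the handout can go to print. Slow cooling lets fewer crystals grow larger, and these look deeper yellow because light travels further through them and more of the blue is absorbed. Small flakes and powders scatter light back sooner, so they look paler, just as copper sulfate does when crushed.

Grinding was the right test, since a coloured impurity would usually have left that powder darker than the others. Your melting point is also just what is expected for the usual trans,trans isomer, and with matching spectra and similar yields, you have a reproducible preparation that needs no further checks.

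The students will see the same variation when they compare samples, so you could add: "Crystal size and depth of colour depend on cooling rate and do not by themselves indicate purity. Dry your product thoroughly before weighing it, and grind a small sample finely for the melting point." Both steps help with what they report, because damp product inflates the yield and depresses the melting point, while large crystals pack badly in a capillary. If you'd like more uniform crops, have everyone cool their flask undisturbed on the bench for about 15 minutes, then in ice for 10.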